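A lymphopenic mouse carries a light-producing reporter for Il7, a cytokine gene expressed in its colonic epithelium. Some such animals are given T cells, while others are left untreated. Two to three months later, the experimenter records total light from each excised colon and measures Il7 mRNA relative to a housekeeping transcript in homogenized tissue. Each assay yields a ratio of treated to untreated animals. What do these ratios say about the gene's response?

A hasty reading takes less light to mean less expression, confusing the number of cells with their activity.

Let N producers each express Il7 at level e. Photons add across cells, so light is L = kNe, where k is a constant.

Let each producer hold r reference transcripts, and let all other cells together hold B. Normalized mRNA is then Q = Ne/(Nr + B).

When epithelium supplies most reference RNA, Q ≈ e/r, and N cancels. With r stable:

fold Q ≈ fold e ≈ fold L ÷ fold N.

T cells move N and e oppositely. By consuming IL-7, they reverse epithelial hyperplasia and apparently relieve receptor-dependent repression of Il7. Hypothetically, multiplying N by 0.4 and e by 1.5 gives 0.6 times the light but up to 1.5 times the normalized mRNA.

Therefore, count producers in sections, calculate fold L ÷ fold N, and compare its direction with qPCR. Cancellation fails when B is large, as with rare producers or heavy leukocyte infiltration. Laboratories disagree on the biological response, so test it in your own tissue.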